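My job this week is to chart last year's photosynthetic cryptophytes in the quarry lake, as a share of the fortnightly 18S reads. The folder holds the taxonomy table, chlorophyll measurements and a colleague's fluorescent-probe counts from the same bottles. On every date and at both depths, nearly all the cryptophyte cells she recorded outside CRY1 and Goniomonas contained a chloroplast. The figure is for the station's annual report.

Can I trust the genus names? They mislead when plentiful cryptophytes without plastids are apparently filed among photosynthetic relatives, and then only scored cells give the right curve. My colleague's counts show that such cells were rare here throughout the year, including outside the bloom. Ordinary filtering will therefore do. I'll remove CRY1 and Goniomonas from the cryptophyte total, divide the remainder by all eukaryotic reads, and plot each depth by date. My caption will say relative read abundance and cite her counts in support of the filter.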